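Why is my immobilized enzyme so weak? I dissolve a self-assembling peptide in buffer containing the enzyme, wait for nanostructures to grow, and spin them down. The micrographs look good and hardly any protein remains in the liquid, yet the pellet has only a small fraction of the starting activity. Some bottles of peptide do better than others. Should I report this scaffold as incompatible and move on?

A verdict of incompatibility could blame the finished scaffold for something its building blocks did. Free peptide amphiphiles can inhibit an enzyme that works well on their assembled surfaces, and your procedure exposes it to plenty of them. Powder can also partly assemble during storage, making some bottles look better. The remedy is to finish assembly and remove leftover monomer before introducing enzyme.

1. Compare enzyme alone, enzyme with newly dissolved peptide, and enzyme with isolated structures, keeping peptide concentrations equal. Inhibition by the fresh solution alone points to monomer. The evidence comes from RubisCO and a few related peptides, so this check matters. Examine your differing bottles by electron microscopy.
2. Pick a scaffold whose charge is opposite to the enzyme's, although that does not guarantee success.
3. Prepare enzyme-free peptide in a compatible buffer, at 10–20 mM for tube-forming dipeptides or 2.5–5 mM for fiber formers. Sonicate briefly and allow three days at room temperature.
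4. Centrifuge at about 400,000 g for one hour at 4 °C. Discard the liquid, which carries the monomer, and resuspend in new buffer.
5. Incubate with enzyme for 16–20 hours at 4 °C, then pellet and resuspend.
6. Vary the enzyme concentration at about 0.8 mg/mL scaffold. For low loads on fibers, try 1 mg/mL serum albumin.
7. Calculate recovery as total pellet activity divided by matched free-enzyme activity. Active loading is pellet activity divided by the product of free-enzyme specific activity and scaffold mass.
8. Check the supernatant for protein and activity. Low recovery with neither present suggests inhibition, blocked active sites or precipitation. Sediment after five minutes at 8,000 g points to precipitation.
9. Verify that activity survives washes with up to 300 mM salt, and repeat with independent peptide batches.

Your original procedure may still suit you if the monomer proves harmless or you need true encapsulation.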